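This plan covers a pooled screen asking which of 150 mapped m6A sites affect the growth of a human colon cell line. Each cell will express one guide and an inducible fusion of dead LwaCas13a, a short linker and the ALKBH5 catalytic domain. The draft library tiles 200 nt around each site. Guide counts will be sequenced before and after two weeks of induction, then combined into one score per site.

This editor demethylates when its guide covers the adenosine and can fail just 3 nt away, despite ALKBH5's preference for single-stranded RNA. Averaging all tiles would therefore dilute real effects. We will score each site using only two or three unique 28-nt spacers complementary to windows containing the adenosine, including −14 to +13 by default, and add these where missing. Flanking guides will be analysed as likely negatives, whatever offsets suit other Cas13 editors. Because the boundary is known from one site, we will check both guide classes at selected hits with a site-specific methylation assay.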